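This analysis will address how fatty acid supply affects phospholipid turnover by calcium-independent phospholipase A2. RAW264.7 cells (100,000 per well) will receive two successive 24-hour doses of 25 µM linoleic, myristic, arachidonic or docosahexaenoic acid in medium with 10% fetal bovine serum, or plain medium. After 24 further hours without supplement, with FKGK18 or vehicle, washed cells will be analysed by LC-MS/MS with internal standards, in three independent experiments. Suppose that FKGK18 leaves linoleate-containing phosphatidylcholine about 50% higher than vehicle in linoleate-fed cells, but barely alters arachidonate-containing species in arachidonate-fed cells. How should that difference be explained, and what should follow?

A species that is higher with FKGK18 will be read as one that the enzyme normally removes during the 24 hours without supplement. Unequal uptake of the fatty acids could affect pool sizes, but each inhibitor sample is compared with vehicle cells loaded identically, and serum lipids are common to both. A difference in cell number or recovery would shift lipids broadly and would not single out linoleate.

The pattern also fits the known division of labour. Calcium-independent phospholipase A2 readily removes linoleate from the sn-2 position during basal remodelling, whereas arachidonate release depends largely on cytosolic phospholipase A2, which is mostly quiet in unstimulated cells.

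The difference will therefore be interpreted as acyl-chain preference: the calcium-independent enzyme turns over linoleate-containing phosphatidylcholine but contributes little to net arachidonate loss, even when arachidonate is plentiful. Fatty acid supply thus sets how much preferred substrate it has. The myristate and docosahexaenoate groups will next be compared in the same way to rank that preference, with the linoleate effect expected to be smaller in unsupplemented cells.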